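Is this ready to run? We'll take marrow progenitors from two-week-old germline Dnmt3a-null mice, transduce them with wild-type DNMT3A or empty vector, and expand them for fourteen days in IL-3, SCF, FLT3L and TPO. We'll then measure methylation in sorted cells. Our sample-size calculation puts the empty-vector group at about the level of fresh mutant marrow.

With any add-back, I ask whether the control could have a private stock of what you're adding, because that would narrow the difference. A truncated DNA-unwinding enzyme can seem not to need ATP, probably because some fuel stays bound during its preparation. In marrow, cells that retain DNMT3A, even R878H heterozygotes, partly remethylate with empty vector, probably because culture keeps the enzyme plentiful.

That requires a working Dnmt3a gene, however, and your cells have none. With a germline knockout, there are also no cells that escaped deletion. In these cytokines and over this period, null controls stay close to where they began. Your baseline is reasonable, and you're supplying the enzyme itself, so it needs no resident copy to act. Run it as planned.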